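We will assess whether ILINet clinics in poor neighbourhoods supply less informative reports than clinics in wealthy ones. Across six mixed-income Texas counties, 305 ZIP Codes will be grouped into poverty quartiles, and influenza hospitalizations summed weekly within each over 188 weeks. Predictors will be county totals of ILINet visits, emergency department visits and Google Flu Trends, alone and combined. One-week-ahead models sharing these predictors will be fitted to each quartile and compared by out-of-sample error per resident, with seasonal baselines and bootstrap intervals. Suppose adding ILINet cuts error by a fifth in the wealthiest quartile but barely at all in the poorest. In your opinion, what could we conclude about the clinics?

The quartiles separate patients by where they live, but nothing separates the clinics. Each county's ILINet total combines reports from poor and wealthy neighbourhoods, and every model receives those same totals.

That pooling matters because the counties are mixed in income. If most reported visits come from wealthier areas, the totals will mainly follow those areas' epidemics. Clinics in poor neighbourhoods could report excellent local information and be swamped, or there could be few participating clinics there. Either would produce your result, as could uninformative reports. Seasonal baselines and bootstrap intervals cannot distinguish these explanations.

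To do so, obtain clinic-level reports, group them by the poverty of the neighbourhoods served, and test how well each group predicts its own population's hospitalizations at comparable reporting volumes.

As designed, the study would show that county-level ILINet improves forecasts for the wealthiest quartile and adds little for the poorest. It would not tell you whether clinics in poor neighbourhoods supply less informative reports.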